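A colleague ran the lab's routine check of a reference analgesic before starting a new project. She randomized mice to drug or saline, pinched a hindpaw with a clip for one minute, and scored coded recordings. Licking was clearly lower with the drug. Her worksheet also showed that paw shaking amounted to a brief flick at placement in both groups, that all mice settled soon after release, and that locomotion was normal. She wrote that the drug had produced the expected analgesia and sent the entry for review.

Her conclusion stands. The reviewer considered whether shaking had crowded out licking, which can happen when a treatment intensifies the response and can make extra pain look like analgesia. That would show up as more shaking with the clip on, typically followed by persistent licking once it was off. Her worksheet shows only a momentary flick in either group and a quick recovery, so that explanation does not apply. With locomotion normal, less licking supports analgesia. The reviewer approved the licking comparison as written and requested no further scoring.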